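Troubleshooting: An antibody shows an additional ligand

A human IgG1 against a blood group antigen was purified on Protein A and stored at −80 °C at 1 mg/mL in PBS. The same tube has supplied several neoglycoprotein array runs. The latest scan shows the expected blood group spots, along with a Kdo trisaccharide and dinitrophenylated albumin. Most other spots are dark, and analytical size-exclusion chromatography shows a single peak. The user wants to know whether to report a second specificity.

**Likely cause.** Freezing IgG in plain buffer can create binding that looks selective, probably through aggregation or partial unfolding. Both extra spots are prone to this artifact. A normal size-exclusion trace cannot exclude the damage, so withhold the second specificity.

**Remedy.**

1. Prepare fresh antibody, keeping acid elution brief and following with preparative size exclusion if possible. Adding stabilizer to the old tube is not known to repair it.
2. Measure the concentration, and profile an unfrozen portion promptly.
3. Before the first freeze, mix four volumes of antibody with one of 1 M trehalose, giving 0.2 M. Alternatively, mix nine volumes with one of 10% bovine serum albumin, giving 1%. Correct for dilution.
4. Quickly freeze 20 µL aliquots, store them at −80 °C, and thaw each once in water.
5. Repeat the array alongside an identically handled antibody against a known protein.

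**Verification.** Signals confined to the old stock point to damage. Distrust any that the control shares. Confirm surviving hits with an independent assay.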